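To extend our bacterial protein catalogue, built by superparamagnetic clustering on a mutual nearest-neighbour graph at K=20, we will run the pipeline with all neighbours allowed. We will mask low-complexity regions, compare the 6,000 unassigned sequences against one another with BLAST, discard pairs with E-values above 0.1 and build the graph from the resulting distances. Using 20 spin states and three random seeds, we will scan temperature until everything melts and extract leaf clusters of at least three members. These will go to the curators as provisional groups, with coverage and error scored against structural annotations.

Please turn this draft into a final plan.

Allowing all neighbours is reasonable for sequences that the mutual K=20 rule may have excluded. It will not produce a fully connected graph, because the E-value cutoff still removes most pairs, so computation should be manageable. Promiscuous domains could bridge families, but heating should separate dense groups joined by a few links. Masking deals with much of the compositional noise, and 20 spin states do not limit you to 20 clusters. Three seeds and a scan to complete melting also seem adequate.

My concern is that the cutoff now decides alone what counts as a neighbour, and it also admits a predictable supply of chance matches. An E-value of 0.1 allows about one per ten queries, or roughly 600 hits across 6,000 searches, with fewer distinct pairs once reciprocal hits are merged. Among well-populated families these would hardly matter. Your input, however, consists of leftovers, many of which may have no relative in the set, so a chance match can be their only edge.

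Just two such edges make a group of three. An isolated chain like that aligns at low temperature and then melts without splitting into anything large enough to keep, so it risks being extracted as a leaf. A rough random-graph estimate suggests dozens of these, though the number depends on how many sequences are true orphans and whether your extraction requires persistence over temperature. All three seeds would agree, because they share the same graph. Structural scoring might miss the problem too, since unassigned proteins are likely to be thinly annotated.

Run the pipeline as drafted, with one addition before handover. Using the existing BLAST output, check whether each leaf stays connected through edges with E-values of 0.001 or less, a level at which only about six chance hits are expected overall. Send those that do as provisional groups, label the remainder as weakly supported, and report coverage and error separately for the two sets.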